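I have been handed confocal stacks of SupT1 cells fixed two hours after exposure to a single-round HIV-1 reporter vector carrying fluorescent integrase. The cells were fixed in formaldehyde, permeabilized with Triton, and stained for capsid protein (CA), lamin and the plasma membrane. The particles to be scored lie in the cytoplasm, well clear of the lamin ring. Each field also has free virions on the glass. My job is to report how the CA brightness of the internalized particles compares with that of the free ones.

These data arise when antibody enters a permeabilized cell and binds whatever CA it can reach, while integrase marks each particle independently. Brightness therefore depends on both the amount of CA and its accessibility.

Is there a reason to doubt access here? There would be for complexes inside the nucleus, where a coat of CPSF6 hides CA. In SupT1 cells, those need a PF74 pulse before fixation and methanol afterward. But my particles are cytoplasmic and have not acquired that nuclear coat. The existing stain suits the question, and adding a drug that can open capsids would only introduce a disturbance. I will analyze the stacks as they are.

1. I will confirm that acquisition settings match across fields, that pixels are not saturated, and that integrase fluorescence does not bleed into the CA channel.
2. I will segment particles in three dimensions using integrase. Selecting on CA would discard the dimmest ones and inflate the average.
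3. I will use the membrane and lamin outlines to assign the cytoplasmic spots, checking through the depth of each stack.
4. I will subtract local background and record mean CA intensity for each spot, treating the glass-bound virions identically.
5. I will divide each cytoplasmic value by the average for those virions.
6. I will plot the distribution and summarize it by cell and by independent experiment.

Only about half the CA in a virion belongs to its capsid, so a released core could read near 0.5 without having lost any of its shell. Whole virions still inside endosomes should read closer to 1, and overlapping particles could be brighter. I will report the result as relative CA intensity, since confocal brightness cannot tell me whether a shell is intact. No new samples are needed.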